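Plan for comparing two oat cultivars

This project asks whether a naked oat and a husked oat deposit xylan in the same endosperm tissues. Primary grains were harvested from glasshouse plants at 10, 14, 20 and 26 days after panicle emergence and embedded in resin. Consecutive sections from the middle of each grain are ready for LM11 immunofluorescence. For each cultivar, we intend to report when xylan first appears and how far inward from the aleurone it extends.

Build every map from sections swollen in urea and then treated with NaOH. Without pretreatment, differentiated oat endosperm labels only in the aleurone. Arabinofuranosidase strengthens that signal and faintly reveals the lobes, which looks like success, but it leaves three to four subaleurone layers almost dark. Those layers label strongly after alkali. Relying on the enzyme could therefore turn a difference in antibody access into an apparent difference in deposition.

**Preparation.** Immerse sections in 2 M urea for 30 minutes, followed by thorough PBS washing. On spares from both cultivars, vary NaOH concentration and time around a provisional 0.1 M for 30–60 minutes at room temperature. Select the least severe treatment that brings labeling to a plateau and preserves structure and adhesion.

**Comparisons.** At every harvest date, allocate consecutive sections to NaOH, arabinofuranosidase and buffer. A fourth may receive lichenase to test whether mixed-linkage glucan limits access.

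**Labeling.** Return slides to neutral pH in PBS, using about three washes of five minutes. Block with 1% BSA in PBS for half an hour. Incubate in LM11 diluted in the same solution for an hour or more at room temperature, continuing overnight at 4 °C. Wash and detect with fluorescent secondary antibody.

**Acceptance criteria.** Signal on unmasked sections must disappear both after xylanase and when LM11 is preincubated with wheat arabinoxylan. Judge the subaleurone separately from other regions, with acquisition settings fixed. Faint maternal tissue, or disagreement with chemical xylan measurements, will flag possible residual masking.

**Reporting.** Give location and earliest detection, bearing in mind that untreated sections can put onset more than a week late. Do not convert intensity into content. Deacetylation is the likely explanation for the alkali response, but ferulate cleavage and wall loosening could contribute. Support for the expected pattern is qualitative, so verify it in each cultivar using the consecutive sections.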